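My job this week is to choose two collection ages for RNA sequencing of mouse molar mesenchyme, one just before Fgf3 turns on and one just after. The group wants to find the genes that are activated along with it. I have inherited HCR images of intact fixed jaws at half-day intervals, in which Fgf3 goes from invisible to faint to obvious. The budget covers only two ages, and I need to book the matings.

Picking the last blank jaw could give me a "before" sample that already expresses Fgf3, obscuring the genes I want. Fixed whole mounts can overlook weak facial transcripts, and stronger probe or good staining nearby would not make that blank trustworthy.

Before sequencing, I need HCR on serial fresh-frozen sections, fixed after cutting. My baseline will be the latest age at which molar mesenchyme matches no-probe controls in several embryos. With so little evidence on other genes, I cannot assume a standard delay, so my sections must settle it.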